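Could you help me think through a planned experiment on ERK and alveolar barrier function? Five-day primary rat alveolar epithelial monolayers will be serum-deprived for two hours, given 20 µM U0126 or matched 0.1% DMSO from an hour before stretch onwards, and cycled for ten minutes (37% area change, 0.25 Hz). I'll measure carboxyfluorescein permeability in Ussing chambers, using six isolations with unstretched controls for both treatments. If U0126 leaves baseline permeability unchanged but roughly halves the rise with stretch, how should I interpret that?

Let's imagine we conclude that ERK loosens the barrier, and that turns out to be wrong. What could our unstretched controls have missed? Unchanged baseline permeability argues against outright drug toxicity, and DMSO is matched, but neither tells us about cells that die only during stretch. A 37% area change can tear plasma membranes, and in a tight monolayer a few lost cells could carry appreciable flux.

For that to explain our result, though, those lesions would have to carry at least half the added leak, and U0126 would have to prevent many or all of them. Five-day cells are type I-like and tolerate stretch better than freshly isolated type II cells. Ten minutes is also too short for much apoptosis, and we have little reason to expect a MEK inhibitor to prevent mechanical rupture. If the drug made cells more fragile, we would see more leak. So some injury may contribute in both arms, but differential death is an unlikely source of the halving.

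Next we can work back to the step from U0126 to ERK. At 20 µM for an hour, we expect strong MEK1/2 inhibition, but the compound can also inhibit MEK5 and has antioxidant activity. Those effects would have to supply most of the protection to overturn our reading. That is possible, but ERK responds to stretch within minutes and remains the likelier target. A phospho-ERK blot and an unrelated MEK inhibitor would firm up the attribution.

We should therefore read the result as evidence that MEK–ERK signalling contributes to the acute stretch-induced rise in small-solute permeability, most likely through the paracellular route. We can't assign exactly half the mechanism to ERK or name a junctional target, and the remaining leak may reflect other signalling or direct mechanical damage.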